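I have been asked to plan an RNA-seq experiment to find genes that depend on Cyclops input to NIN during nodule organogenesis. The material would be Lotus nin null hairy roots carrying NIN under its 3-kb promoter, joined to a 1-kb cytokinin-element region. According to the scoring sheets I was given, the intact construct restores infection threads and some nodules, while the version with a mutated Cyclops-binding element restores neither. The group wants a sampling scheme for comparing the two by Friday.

First I need both constructs rebuilt with about 5 kb of the cytokinin-element region, keeping the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream. The whole request assumes that organogenesis needs the Cyclops-binding element. But the 1-kb region is barely sufficient, so losing one more input can stop nodules altogether. With 5 kb, I expect better rescue, and the mutated version should still form nodules while lacking root hair infection threads. If I sequenced the present roots, I would label general nodule development genes as dependent on this element merely because one sample had no nodules.

Before booking the sequencer, I will score the fraction of transgenic root systems with threads, with any nodules and with infected nodules, alongside wild type. Fluorescent rhizobia and sections will tell me which nodules are empty.

If the mutated version makes empty nodules, I will sample stage-matched nodules and tell the group that the comparison mainly concerns infection. Any claim about the native NIN locus will need an edit there.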